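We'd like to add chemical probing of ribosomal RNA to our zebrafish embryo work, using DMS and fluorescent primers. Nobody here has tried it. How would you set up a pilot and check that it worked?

I'd start with one stage, one or two primers against a well-characterised part of 18S rRNA, and a DMS dose series. Shield-stage or 24-hour embryos both work, but keep the stage fixed because maternal and zygotic rRNAs differ in sequence.

Use about 50 dechorionated embryos per tube in medium buffered with 50 to 100 mM HEPES, pH 7.5. Try 0, 0.5, 1 and 2% DMS for 3 to 5 minutes at 28 °C. Quench with excess cold 2-mercaptoethanol, wash, and homogenise in TRIzol. Include a tube quenched before DMS addition, and probe some purified RNA as a positive control. DMS is a volatile carcinogen that penetrates gloves, so arrange a hood, suitable gloves and sodium hydroxide waste treatment first.

Check RNA integrity, then extend 1 to 2 µg with a few picomoles of 6-FAM primer using SuperScript III at about 50 °C. Run it by capillary electrophoresis with a dideoxy ladder, expecting roughly 300 readable nucleotides.

Success means dose-dependent peaks mainly at A and C, one nucleotide short of the ladder position, with most full-length product retained and the pre-quenched control resembling the mock. Reactive bases should be unpaired in the known structure, and separate clutches should agree. Strong mock peaks often mark natural modifications. A few reproducible DMS-dependent U peaks may be pseudouridines, which are common in rRNA. That link may not hold everywhere, so record them and check against known sites or by mapping with the carbodiimide CMCT. If only purified RNA reacts, improve mixing or raise the dose. If only short products appear, lower it.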